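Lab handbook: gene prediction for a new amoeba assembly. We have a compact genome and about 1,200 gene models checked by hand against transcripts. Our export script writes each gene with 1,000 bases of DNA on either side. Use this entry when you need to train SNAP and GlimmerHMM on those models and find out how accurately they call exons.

Training records are cut from chromosomes, and their flanks become the program's examples of intergenic DNA. Flank length can matter as much as gene count.

1. Export identical genes with 250-, 500- and 1,000-base flanks, so that only length varies.
2. Train both programs on every export. Long flanks can cost SNAP up to about ten points of exon accuracy while leaving GlimmerHMM level or slightly better.
3. Score exact exon matches within withheld genes and keep each program's best length. Evidence across genomes is thin, so your own scores should decide.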